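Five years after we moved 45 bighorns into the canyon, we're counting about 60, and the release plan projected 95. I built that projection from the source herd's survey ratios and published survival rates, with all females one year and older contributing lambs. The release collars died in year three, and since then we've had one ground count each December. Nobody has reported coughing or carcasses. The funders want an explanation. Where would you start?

I'd start by auditing the projection and the count. You have about 6% annual growth against a projected 16%, and several causes may share that gap.

1. The projection was probably optimistic. Rerun it with the actual ages and sexes released and your own collar survival. Ewes usually first lamb at two or three, but drop the yearlings' contribution only if the source ratio counted adults alone. Surveys often record yearlings of both sexes as ewes, and a ratio pooled that way should apply to adult ewes plus all yearlings.

2. The count is a minimum. Seeing 60 of 95 means 63% detection, which is plausible from the ground. Run two or three double-observer counts, including neighboring drainages to catch dispersers.

3. Early losses may have compounded. Check the collar records for dispersal and lion kills, and the first counts for a missed lamb crop.

4. Lambs may be dying unseen, since pneumonia often goes unreported. December ratios repeatedly below about 20 lambs per 100 ewes would justify summer lamb watches and testing for Mycoplasma ovipneumoniae.

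The rerun and lamb ratios take an afternoon, so do those first. If ratios exceed about 30 and recounts leave a gap, collar 10 to 15 ewes to measure survival and detection, testing them at capture.

Tell the funders that the herd has grown by about a third or more, that the target relied on borrowed rates, and when to expect a revised forecast.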